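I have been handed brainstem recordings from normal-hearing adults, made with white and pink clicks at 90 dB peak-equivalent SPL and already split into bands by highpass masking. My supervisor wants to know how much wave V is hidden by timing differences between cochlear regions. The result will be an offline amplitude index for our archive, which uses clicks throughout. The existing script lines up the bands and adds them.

Would shifting mislead me here? It would if I were predicting responses to loud chirps, which shrink basal contributions, probably by staggering on- and off-frequency drives, and more so with pink spectra. But every ear here hears a click, and the realignment happens afterward in software, where it cannot alter cochlear excitation. I will use the script. I will align the bands on wave V, sum them, and report 100 × (aligned − unaligned)/unaligned for each spectrum, choosing the shifts on separate trials so that aligned noise does not inflate the index.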